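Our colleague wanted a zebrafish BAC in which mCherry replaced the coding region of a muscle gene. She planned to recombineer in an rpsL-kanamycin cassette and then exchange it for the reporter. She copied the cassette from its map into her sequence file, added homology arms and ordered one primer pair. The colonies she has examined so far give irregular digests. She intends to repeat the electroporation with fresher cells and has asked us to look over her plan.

Her repeat should include the cassette facing the other way. Copying it from the map aligned it with the gene, which looks harmless for a temporary insert with its own promoter. Yet E. coli must propagate that intermediate, and orientation can decide whether it stays intact. Human transthyretin needs the cassette reversed for this reason. That is only one locus, so she should test both directions in her fish BAC, with recombineering controls.

Her new forward primer is the 50 sense bases preceding the start codon, followed by the reverse complement of the cassette's final 24 bases at the kanamycin end. Its partner is the reverse complement of the 50 bases following the stop codon, followed by the cassette's first 24 bases.

She should screen both junctions by PCR, examine digests on a pulsed-field gel, and move verified DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette. Whichever version keeps its digest and streptomycin sensitivity after regrowth can be exchanged for mCherry, which must follow the gene's direction.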